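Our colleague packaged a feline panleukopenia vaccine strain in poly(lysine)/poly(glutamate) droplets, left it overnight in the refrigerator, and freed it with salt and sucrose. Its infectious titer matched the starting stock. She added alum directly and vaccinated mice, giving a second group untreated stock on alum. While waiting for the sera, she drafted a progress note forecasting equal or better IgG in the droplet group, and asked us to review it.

Change the forecast to lower IgG in the droplet group. Cold handling and full infectivity do not ensure equal immunogenicity, because the polypeptides were injected too. They are more likely to hinder than boost this response, perhaps by hiding epitopes or occupying alum. Evidence is limited and the mechanism unproven, so she should name no fold change. She should titrate the sera against native virus and report the geometric mean titer ratio, droplet over stock, claiming preservation only if its lower confidence limit clears a margin fixed now.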